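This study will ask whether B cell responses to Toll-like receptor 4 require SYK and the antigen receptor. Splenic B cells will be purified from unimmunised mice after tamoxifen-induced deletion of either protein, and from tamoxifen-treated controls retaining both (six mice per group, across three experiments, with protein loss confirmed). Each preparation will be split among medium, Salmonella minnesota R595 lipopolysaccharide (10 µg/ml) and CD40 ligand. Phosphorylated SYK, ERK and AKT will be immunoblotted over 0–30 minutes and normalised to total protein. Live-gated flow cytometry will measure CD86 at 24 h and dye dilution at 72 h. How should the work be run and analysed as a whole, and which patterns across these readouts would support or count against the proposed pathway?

The pathway will be supported if lipopolysaccharide induces SYK, ERK and AKT phosphorylation, CD86 and division in controls, while either deletion reduces these responses but spares those to CD40 ligand. Loss of SYK phosphorylation after receptor deletion would place the receptor upstream. Intact lipopolysaccharide responses would count against the pathway, and failure with both stimuli would suggest general unfitness. Genotypes will be processed together at equal viable cell numbers, and genotype-by-stimulus interactions tested with mouse as the replicate and experiment as a block.

Direct binding of lipopolysaccharide sugars to the antigen receptor could mimic this dependence, but only if a large share of cells recognised them. R595 lipopolysaccharide lacks the O-antigen and most of the core, and cells specific for what remains are rare in unimmunised, polyclonal mice. They could not account for bulk phosphorylation within minutes or a population-wide CD86 shift.

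A selective loss of lipopolysaccharide responses will therefore be read as evidence that Toll-like receptor 4 responses require SYK and the antigen receptor.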